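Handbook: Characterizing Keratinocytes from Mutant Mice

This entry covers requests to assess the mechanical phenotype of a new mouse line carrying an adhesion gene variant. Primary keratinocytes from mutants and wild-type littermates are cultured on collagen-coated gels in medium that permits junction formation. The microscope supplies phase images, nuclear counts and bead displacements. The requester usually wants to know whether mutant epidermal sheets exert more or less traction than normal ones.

1. Measure both genotypes at about 80% coverage and at complete closure. Control traction can fall steeply between these states, so an unchanging mutant could be classed as either weak or strong at a single matched coverage.
2. Reach the targets by adjusting seeding, which keeps culture age equal. Run all four conditions together on two or three gels each, in at least three independent preparations.
3. Record coverage, density and root mean square traction, T, under cells, using fixed settings. Keep fields with gaps apart from closed ones, because mixing them can cancel opposing effects.
4. Average by gel, then preparation. Compute E = ln(T_mutant / T_wild-type) per state and a confidence interval for E_closed − E_open. This tests whether the phenotype depends on confluence.
5. Plot T against coverage to learn which genotype changes, and against density to assess crowding. If only wild type falls, record that mutants lack the decline, provided their values are precise and above noise.

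This precaution rests on limited kidney cell evidence, so use intermediate coverages to check whether and where keratinocyte traction falls.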